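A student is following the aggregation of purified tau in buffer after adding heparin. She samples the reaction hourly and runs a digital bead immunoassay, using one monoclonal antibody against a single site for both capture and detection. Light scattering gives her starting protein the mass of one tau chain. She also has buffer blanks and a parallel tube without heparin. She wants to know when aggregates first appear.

**1. When does using the same antibody twice give a misleading aggregate signal?**

It misleads when the normal protein already repeats the epitope. For example, p53 forms native dimers and tetramers, which can bind both antibodies and probably explain high readings in control plasma. Such a protein calls for testing a detector against an epitope exposed only by unfolding.

**2. Does that concern apply to her tau?**

It does not, because the light scattering shows that her starting protein is monomeric. Once the bead antibody occupies a monomer's only site, the detector has nowhere to bind. Specific signal therefore requires at least two associated chains, which is what she wants to detect. Her design is appropriate.

**3. How should she find the onset of aggregation?**

She should keep her antibody pair and assay every time point, the untreated tube and replicate blanks at a dilution within the working range. She can set the detection threshold at the blank mean plus 2.5 standard deviations. Detectable aggregation begins at the first time point from which readings stay above both that threshold and the untreated tube.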